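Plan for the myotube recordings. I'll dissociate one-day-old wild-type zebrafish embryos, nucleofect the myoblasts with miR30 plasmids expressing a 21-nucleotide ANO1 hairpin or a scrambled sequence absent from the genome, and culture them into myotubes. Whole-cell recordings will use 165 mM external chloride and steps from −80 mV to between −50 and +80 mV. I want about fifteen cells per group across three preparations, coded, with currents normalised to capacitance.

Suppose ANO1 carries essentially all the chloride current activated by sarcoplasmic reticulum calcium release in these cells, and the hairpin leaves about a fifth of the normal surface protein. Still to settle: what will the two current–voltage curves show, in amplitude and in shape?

The current at each voltage is the product of channel number, open probability and single-channel current. The hairpin reduces the first. Open probability depends on voltage and on calcium released from the sarcoplasmic reticulum, while single-channel current depends on the chloride gradient, which is the same in both groups.

The shape could change if losing ANO1 altered the calcium signal. In an unclamped cell it might, by changing the action potential. Here the clamp sets the voltage, and release is triggered directly by the dihydropyridine receptor's voltage sensor, so the remaining channels should see essentially the same calcium transient. With no other appreciable calcium-activated chloride current, there is also no second component to be unmasked.

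Both curves should therefore show little current near −50 mV, where release is minimal, and a growing outward current, carried by chloride entry, at voltages positive to both the release threshold and the chloride reversal potential. Any inward limb will depend on the pipette chloride. Normalising to capacitance allows for cell size, and about fifteen transfected cells per group should readily resolve a fivefold difference.

I expect the hairpin curve to be a scaled-down copy of the scrambled curve, with roughly 20% of the current density wherever the current is measurable. Threshold, reversal potential and outward rectification should be essentially unchanged, and the curves should overlap when each is normalised to its own value at +80 mV.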